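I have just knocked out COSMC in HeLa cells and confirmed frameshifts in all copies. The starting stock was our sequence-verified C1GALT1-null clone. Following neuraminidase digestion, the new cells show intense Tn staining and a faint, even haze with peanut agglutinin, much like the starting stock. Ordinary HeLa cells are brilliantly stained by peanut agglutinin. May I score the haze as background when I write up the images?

Score it as background and describe the cells as lacking Core 1. Faint staining after COSMC loss can be real when C1GALT1 remains, since the related protein COSMC2 seems to give that enzyme a little chaperone support. Your starting stock already lacked C1GALT1, which leaves no enzyme to rescue. Photograph the new clone, its parent and ordinary HeLa cells at one exposure, include your usual no-lectin and sugar-competition controls, and subtract the parent's signal as the baseline. An additional COSMC2 knockout would tell you nothing useful here.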